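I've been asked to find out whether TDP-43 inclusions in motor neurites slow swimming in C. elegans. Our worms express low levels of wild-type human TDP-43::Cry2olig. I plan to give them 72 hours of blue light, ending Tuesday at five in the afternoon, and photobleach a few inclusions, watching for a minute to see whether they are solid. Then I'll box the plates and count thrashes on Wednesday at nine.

That leaves sixteen dark hours. These inclusions show no recovery a minute after bleaching, even six hours into darkness, yet disappear by roughly twelve. Whether they disassemble or get cleared is unsettled, but Wednesday's swimmers could lack them. Results differ between labs, so I'll count inclusions per fixed neurite length in separate cohorts at 0, 6, 12 and 24 dark hours, against unlit siblings. I'll move illumination to end Wednesday at nine, start immediately and finish by three, or sooner if my counts drop earlier.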